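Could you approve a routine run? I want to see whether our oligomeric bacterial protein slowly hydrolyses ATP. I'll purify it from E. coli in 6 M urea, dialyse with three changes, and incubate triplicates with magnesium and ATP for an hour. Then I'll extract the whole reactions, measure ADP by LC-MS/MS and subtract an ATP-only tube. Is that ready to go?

Your calculation turns everything left after one subtraction into product. That works only if the blank reproduces every other contribution, and otherwise the remainder is too large. Microbiologists meet this when they estimate polysaccharide from the Congo red a culture removes from solution: gentamicin in the medium can precipitate the dye, and polysaccharide gets the credit.

Your blank covers ADP from the ATP stock and from spontaneous breakdown. It omits any delivered by the protein, which could make an inactive preparation look like a slow enzyme.

And protein can still hold ATP and ADP after 6 M urea and extensive dialysis, probably picked up in the host. That is known only at trace levels for one protein, so measure your own. Extract some straight after purification in 80% methanol with labelled internal standards. Add incubations of the same batch without ATP and of buffer alone, and sample every tube at the start and at intervals. Pre-existing ADP should be visible from the first point. To get turnover, subtract the ADP formation rates of ATP alone and protein alone from that of the complete reaction, then divide by monomer concentration.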